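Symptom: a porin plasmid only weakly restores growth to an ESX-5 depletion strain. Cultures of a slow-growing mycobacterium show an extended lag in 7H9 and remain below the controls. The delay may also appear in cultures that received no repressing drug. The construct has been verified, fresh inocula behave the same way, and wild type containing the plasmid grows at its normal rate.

Suspect the copper and zinc in the broth. Either can inhibit this kind of strain, repressed or not, while sparing porin-expressing wild type, so that control does not clear the medium.

Remake the base from scratch with both metals omitted, since eliminating copper still leaves an inhibitory dose of zinc. Standard iron is tolerated and can be included. Rerun every control in the new medium before scoring rescue. Support for this fix comes from only one conditional strain, so confirm the cause by reintroducing each metal alone at its usual concentration.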